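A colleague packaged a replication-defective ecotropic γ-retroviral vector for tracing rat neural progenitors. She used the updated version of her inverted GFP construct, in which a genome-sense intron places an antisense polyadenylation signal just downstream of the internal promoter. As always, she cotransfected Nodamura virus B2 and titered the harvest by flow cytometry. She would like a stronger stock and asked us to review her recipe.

Most people would raise the B2 dose first. Here she should remove it. Early termination already keeps complementary RNA from accumulating, so B2 loses its benefit and may instead depress titer. Interference with packaging is a possible but unproven explanation. She can check the loss in three or more matched pairs of preparations, substituting empty plasmid for B2.

A stock that remains weak calls for inspecting the backbone for rival splice sites. Re-entry of spliced particles, which could restore double-stranded RNA, becomes a suspect with an envelope such as VSV-G that enters her producers.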